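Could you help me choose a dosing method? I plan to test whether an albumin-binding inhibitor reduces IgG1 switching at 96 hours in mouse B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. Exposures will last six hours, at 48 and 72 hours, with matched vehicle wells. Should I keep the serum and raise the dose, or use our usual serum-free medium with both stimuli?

Your second option pares down the medium while the cells are hard at work. That can withdraw support nobody listed, and the weaker response then passes for a drug effect. In these cultures, serum provides glucocorticoids that promote IgE switching, and your schedule would lower IgE unless about 100 ng/mL corticosterone or dexamethasone were supplied.

To mislead you, though, the loss has to reach your readout. You are scoring IgG1, which these gaps barely change. IgE may well fall without altering your answer, whereas dosing through serum would leave the free drug concentration uncertain. Use your usual serum-free pulses, wash, and return the cells to serum medium.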